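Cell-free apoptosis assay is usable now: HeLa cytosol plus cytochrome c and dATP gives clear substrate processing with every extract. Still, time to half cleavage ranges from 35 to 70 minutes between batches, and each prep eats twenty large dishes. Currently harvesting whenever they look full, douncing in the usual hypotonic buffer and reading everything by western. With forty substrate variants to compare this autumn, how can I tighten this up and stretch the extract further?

I would make one pooled extract for the whole comparison. Twofold variation between preps is ordinary, and pooling removes it. Test each batch, combine the good ones, snap freeze single-use aliquots and store them at -80 °C.

Seed a fixed cell number and harvest at about 80% confluence, a day after feeding. Keep the buffer to pellet ratio constant, dounce to about 80 to 90% trypan blue positive cells, and adjust to one protein concentration, ideally 5 to 10 mg/mL. If dishes are limiting, suspension HeLa S3 cells scale more easily.

Stretch the extract by shrinking reactions, because dilution can sharply slow apoptosome assembly. A 15 µL reaction gives six 2 µL time points. Forty variants in triplicate then need under 2 mL, so bank 3 to 4 mL to cover controls and repeats.

Preactivate a master mix with about 10 µM cytochrome c and 1 mM dATP, and add substrates once DEVD-AMC cleavage rates plateau. This takes the variable activation lag out of your measurement. Include wild type in every run and report rates relative to it.

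For the readout, make variants by in vitro translation with radiolabelled methionine or fluorescent lysine and quantify the fraction cleaved directly in gels. Fluorescent westerns against a common tag are better if the proteins are already purified.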